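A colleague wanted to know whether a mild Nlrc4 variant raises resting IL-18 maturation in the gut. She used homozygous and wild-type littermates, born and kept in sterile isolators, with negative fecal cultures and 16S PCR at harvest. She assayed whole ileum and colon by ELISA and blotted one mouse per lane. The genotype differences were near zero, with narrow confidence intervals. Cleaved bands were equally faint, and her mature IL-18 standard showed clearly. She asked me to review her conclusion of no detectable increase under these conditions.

Much of the IL-18 in an ordinary mouse intestine is induced by commensal microbes. That background appears in both genotypes and can hide a mildly overactive inflammasome, even between co-housed littermates. Had her samples come from a specific-pathogen-free room, I would have called the result inconclusive and suggested comparing the genotypes germ-free, alongside colonized groups.

Her mice, however, lived in sterile isolators and tested negative for microbes at harvest. They had no commensals to supply that background, so her direct comparison is the right one.

The rest of my review was routine. Whole tissue was a sound choice, since isolated epithelium may show only precursor. Her blot separated the 24 kDa precursor from the 18 kDa mature form, and the standard showed that the antibody could detect the latter.

I told her to report the mutant-minus-wild-type difference for each segment, normalized to total protein, with its confidence interval and a description of the housing. Her conclusion stands as worded. Whether the variant responds differently to microbial ligands is a separate question.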